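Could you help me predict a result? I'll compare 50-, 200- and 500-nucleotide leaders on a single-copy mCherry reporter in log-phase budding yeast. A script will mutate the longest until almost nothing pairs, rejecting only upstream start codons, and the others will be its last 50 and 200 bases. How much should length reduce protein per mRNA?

Your script is free to change composition while it pursues its score. Whatever it enriches along the way will be more numerous in a long piece than a short one, so two variables rise together.

Here the likely passengers are short cytosine-rich motifs reported to repress yeast initiation. Your three transcripts also begin differently, which may change recruitment. The drop could approach eightfold, whereas length with both factors controlled costs roughly twofold, going by limited evidence from one reporter. You would probably blame scanning for too much.

To keep motif accumulation from passing as a length penalty, add the known repressive motifs to the script's rejection rules. Without a list, forbid adjacent cytosines, an untested shortcut that removes both implicated motifs. Make the shorter leaders by internal deletion, preserving the first 45 nucleotides and the start codon context, and check each again for pairing and for motifs at the new junction.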